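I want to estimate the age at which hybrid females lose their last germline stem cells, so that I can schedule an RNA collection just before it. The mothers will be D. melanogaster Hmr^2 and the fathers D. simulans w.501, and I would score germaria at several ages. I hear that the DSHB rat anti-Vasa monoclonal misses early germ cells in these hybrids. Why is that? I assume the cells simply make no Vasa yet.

They do make Vasa, which an antibody recognizing both species' proteins reveals. The monoclonal recognizes melanogaster Vasa but not simulans Vasa, and it misses hybrid germ cells from the germarium through stage 3, including stem cells. The melanogaster allele probably switches on late, although its protein could instead be present below the detection limit. Either way, occupied germaria would look empty and mislead you about when loss occurs. Confirm that a cross-reactive anti-Vasa stains germaria of both parental species, score every age with it, and schedule your collection from those counts.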